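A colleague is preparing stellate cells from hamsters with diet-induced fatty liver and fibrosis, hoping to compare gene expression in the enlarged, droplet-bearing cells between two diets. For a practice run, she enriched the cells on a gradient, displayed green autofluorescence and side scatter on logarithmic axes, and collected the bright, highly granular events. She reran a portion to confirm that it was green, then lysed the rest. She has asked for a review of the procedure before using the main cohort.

Most people would begin with that same gate, reasoning that more droplets mean more scatter. Yet in the mouse, the highest-scattering green stellate cells mostly leave the sorter opaque and uniformly fluorescent, with no distinct droplets. Her rerun cannot distinguish these from intact cells, so the lysate may largely represent apparently damaged material. The main correction is to bound side scatter from above and collect the middle band. That has not been established for hamsters, so she should verify it as follows.

She should sort through a 100 µm nozzle at around 25 psi, clearing debris with log forward and side scatter and then rejecting doublets. Staining an aliquot with SYTO16 helps if cells blend into debris.

For the collection plot, green stays logarithmic (488 nm excitation, approximately 513/26 emission), but side scatter must become linear, because her present display crowds the bands together. Where available, 561 nm scatter keeps out any droplet fluorescence excited at 488 nm. The lower green boundary belongs above healthy hamster liver cells and the dim population.

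Before lysing anything, she should collect small medium-scatter and high-scatter samples and view 100–200 cells of each by phase contrast and green fluorescence. Every cell is recorded as intact, opaque or non-fluorescent. Those with fluorescence restricted to droplets, divided by the total, give the intact fraction f. The upper boundary goes where opaque cells begin to prevail, and she can try lowering it if they remain too frequent.

To obtain N intact cells at her measured recovery r, she needs at least N/(f × r) events. About half intact is a reasonable starting assumption, with wide variation, so two to three times N is the budget before handling losses.

Each final collection should be inspected and lysed the same day, as culture raises the opaque fraction. Bulk RNA will still include opaque cells, so she should record their share for both diets.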